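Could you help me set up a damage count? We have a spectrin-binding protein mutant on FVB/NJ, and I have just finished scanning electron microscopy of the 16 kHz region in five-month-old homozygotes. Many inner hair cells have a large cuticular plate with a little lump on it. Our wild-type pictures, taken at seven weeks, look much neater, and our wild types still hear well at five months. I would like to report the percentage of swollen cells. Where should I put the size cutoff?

Collect five-month-old wild-type littermates before choosing any cutoff. Healthy FVB/NJ plates can become larger and knobbed by about four months without poor hearing, so your seven-week pictures could inflate the count. Only one colony supports this, so check yours.

Image the same region at the same tilt, record area and knobs separately, and derive your limits from those littermates.

Because normal and diseased surfaces can look alike, take ambiguous lumps to transmission electron microscopy of radial sections. Continuous, evenly dense plates favor normal aging. Fragmented or sideways-displaced plates indicate damage.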